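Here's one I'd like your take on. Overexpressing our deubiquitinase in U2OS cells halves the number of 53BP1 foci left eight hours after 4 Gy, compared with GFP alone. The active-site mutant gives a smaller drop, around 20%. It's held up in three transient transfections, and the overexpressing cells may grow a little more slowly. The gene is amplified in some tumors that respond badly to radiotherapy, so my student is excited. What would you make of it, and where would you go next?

It's worth pursuing, but my first guess is that you're impairing 53BP1 recruitment rather than speeding repair. 53BP1 needs RNF168-dependent ubiquitination of H2A to accumulate at breaks, and several DUBs, including USP3 and USP44, suppress its foci when overexpressed. The breaks could all still be there.

Cell cycle is the next possibility, given the slower growth, since 53BP1 foci vary with phase. Faster repair comes third. The mutant's 20% drop could reflect ubiquitin binding, scaffolding or overexpression stress, so check that its level and localization match the wild type's before interpreting it.

I'd start with one time course of GFP, wild type and mutant, fixed unirradiated and at 0.5, 2, 8 and 24 hours. Stain for 53BP1 and γH2AX, with EdU and DAPI to assign phase, and add a 1 Gy early sample for easier counting. Bin cells by GFP intensity, because an effect confined to the brightest cells is suspect. Your student can try that on the existing images today.

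If 53BP1 is already low at 30 minutes while γH2AX is normal, that points to recruitment, and I'd look at RNF168 and FK2 ubiquitin foci. If the difference disappears after matching for phase, it's a cell cycle effect. If both markers start equal and clear faster within the same phase, repair may be quicker, but they share a signaling pathway and can fade together while breaks remain. Before ranking the constructs for repair, run neutral comets on all three at around 20 Gy, immediately and during recovery, with unirradiated controls and foci at the same dose and times.

Reduced recruitment would still be interesting, because less 53BP1 can favor resection and homologous recombination. RAD51 foci in S/G2 cells would test that, as would the DR-GFP and EJ5-GFP reporters, using a DUB construct without GFP.

The tumor link is only suggestive for now, as amplicons carry many genes. Check that expression rises with copy number and whether a known driver sits nearby. Then run clonogenic survival at 0 to 8 Gy in an inducible line with tumor-like expression, alongside knockdown and rescue in an amplified line. Resistance that depends on catalytic activity would justify the excitement.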